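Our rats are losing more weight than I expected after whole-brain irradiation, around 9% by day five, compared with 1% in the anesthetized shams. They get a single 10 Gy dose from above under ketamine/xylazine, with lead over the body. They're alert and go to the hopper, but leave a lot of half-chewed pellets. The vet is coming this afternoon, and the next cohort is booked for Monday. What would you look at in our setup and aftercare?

My best bet is that eating hurts. Alert rats that approach food and abandon it suggest radiation injury to the mouth and throat, possibly with reduced saliva. The timing fits, and a dorsal beam exits through those tissues if the lead only covers the body. Mucositis may worsen until around days 7 to 10, so start support now.

Put fresh mash and recovery gel on the cage floor, make water easy to reach, and check weight and hydration daily. Eager feeding on mash points to oral pain or dryness. If they refuse that too, consider severe ulceration, nausea or brain edema. Anesthesia alone is unlikely given your shams.

Ask the vet to examine the tongue, palate and incisors, since broken or misaligned teeth look similar and may need trimming. Discuss warmed subcutaneous saline, typically 10 to 20 mL/kg, and analgesia. Buprenorphine can cause pica in rats, while meloxicam needs good hydration and may affect inflammatory readouts. Agree on weekend checks and endpoints, commonly review at 15% loss and euthanasia at 20%, subject to your protocol. Lethargy or neurological signs need an immediate call.

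Before Monday, put radiochromic film at brain and mouth level in a carcass or phantom, and under the lead. Have your physicist confirm dose rate, filtration and distance, since a raised platform can increase the dose. Collimate from just behind the eyes to the back of the skull, shielding the snout and neck, and fix the head position. Some pharynx will still be exposed from above, so opposed lateral fields are the fallback if your rig allows them.

Introduce mash and gel to the next cohort now, because rats distrust new food, and give shams the same diet. Keep checking incisors weekly, as radiation damage can appear weeks later. If you can't verify the field, or these rats keep declining despite support, postpone Monday.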